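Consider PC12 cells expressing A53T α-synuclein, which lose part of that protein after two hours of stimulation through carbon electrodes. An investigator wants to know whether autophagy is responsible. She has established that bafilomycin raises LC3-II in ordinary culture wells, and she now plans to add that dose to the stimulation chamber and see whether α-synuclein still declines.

An inhibitor must be validated under the conditions of its use. Stimulation can return bafilomycin-elevated LC3-II almost to baseline, which ordinary wells cannot reveal. Cross vehicle and bafilomycin with sham and stimulation, keep the drug present, and harvest as stimulation ends, before markers can rebound. Divide the drug-induced rise in normalized LC3-II under stimulation by the rise under sham. If this falls well below one, allowing for replicate variation, continued α-synuclein loss cannot be called autophagy-independent. Evidence for the effect is limited, so test each culture system directly.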